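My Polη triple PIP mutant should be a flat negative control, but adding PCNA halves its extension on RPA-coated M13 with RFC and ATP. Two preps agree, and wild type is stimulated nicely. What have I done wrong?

Probably nothing. Expect a decrease with this mutant in this assay. Loaded PCNA seems to make the primer end harder to reach, and Polη needs one of its internal PIP boxes, PIP1 or PIP3, to overcome that. Two matching preps and a stimulated wild type fit that explanation well.

The mechanism is not certain, so I would test these possibilities on one gel, with wild type alongside:

1. Obstruction by loaded PCNA or the loading complex is likeliest. Compare reactions with and without PCNA in the complete mix, without RFC, and without ATP. Inhibition should need RFC, though omitting ATP may give only partial relief because dATP can support loading.
2. Excess RFC may make it worse by lingering at the junction with PCNA. Titrate RFC down in threefold steps, and use the lowest amount that fully stimulates wild type.
3. Salt from the PCNA stock could inhibit both enzymes, with stimulation masking this in wild type. If inhibition persists without RFC, test storage buffer alone and match it across all lanes.

If inhibition depends on loading, keep the mutant as your control and describe it as “inhibited by loaded PCNA under these conditions,” showing the decrease. Expect monoubiquitinated PCNA to inhibit too, because the ubiquitin-binding zinc finger needs at least one PIP box to give stimulation. Klenow fragment makes a useful comparison, since similar inhibition would support simple obstruction. Should you need a flat baseline too, use wild type with and without PCNA in the absence of RFC.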